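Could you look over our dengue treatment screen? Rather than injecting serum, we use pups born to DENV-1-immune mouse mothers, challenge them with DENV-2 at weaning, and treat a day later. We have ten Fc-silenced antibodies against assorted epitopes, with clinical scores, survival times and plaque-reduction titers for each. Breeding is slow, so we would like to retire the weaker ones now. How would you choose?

I would retire none until they have faced human serum. Your pups acquire their enhancing antibodies naturally, but those are still mouse antibodies. Treatment seems to work partly by outcompeting the enhancer, so a candidate that loses to a mouse repertoire may succeed against a human one.

Start by requesting sera from several people who have recovered from a primary infection other than DENV-2. Do not pool them. Find the dilution at which each enhances most on K562 cells, which carry FcγRIIA.

Hold virus with that dilution for 30–45 minutes, add candidate in a twofold series from 2,000 ng/mL, and wait about as long again. Add cells and count infection by flow cytometry 48 hours later. Divide the infected percentage with candidate by the serum-only percentage. A ratio under roughly 0.5 at 1,000 ng/mL tentatively predicts protection against that serum. With mixed epitopes, this is more informative than your plaque titers, though insufficient for retiring anything.

Next, move to mice from nonimmune mothers and pilot a dose for each serum, since one donor's dose will not tell you another's. Transfer serum a day before sublethal challenge and treat a day afterward. Every donor needs all ten candidates, an irrelevant Fc-silenced antibody and a proven protective one. Also give one group nonimmune human serum. That group and the positive controls should live, while enhanced mice given the irrelevant antibody should reach humane endpoints.

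Plot survival against the culture ratio for each donor, adjusting the cutoff if needed. Retire candidates on human-serum survival, ideally with two donors agreeing. Your pup results can help order the remainder. A lethal virus-only arm would show little beyond basic activity.

This advice rests on little animal evidence, and applying it to maternal transfer is an inference. Human serum could merely set a lower bar, neither design has been validated against patients, and both may miss features of secondary infection.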